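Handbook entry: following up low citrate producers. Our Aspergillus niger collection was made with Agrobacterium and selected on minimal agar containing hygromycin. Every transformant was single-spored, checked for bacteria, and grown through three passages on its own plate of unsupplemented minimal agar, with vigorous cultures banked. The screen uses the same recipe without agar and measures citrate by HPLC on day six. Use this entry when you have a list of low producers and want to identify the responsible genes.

These strains have already grown well, pure and alone, through three passages on the unsupplemented recipe used for screening. Hidden auxotrophs are a concern when colonies move straight from selection plates, where bacteria and untransformed hyphae might feed them, onto rich medium. A strain needing an added nutrient would have dropped out during our passages, so proceed with the ordinary follow-up, without a nutrient rescue panel.

1. Repeat the assay in three independent cultures alongside the parent, because a single low reading may reflect inoculum or aeration.
2. Record dry weight and express citrate both per volume and per biomass, since yield depends on how much mycelium is present.
3. Determine the number of T-DNA insertions, because multiple copies complicate the assignment of a gene.
4. Recover the flanking DNA and locate both junctions in the genome, since integration can delete or rearrange neighboring DNA.
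5. Complement the mutant or delete the candidate independently in the parent, then measure citrate again. This distinguishes the effect of that gene from unrelated changes acquired during transformation.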